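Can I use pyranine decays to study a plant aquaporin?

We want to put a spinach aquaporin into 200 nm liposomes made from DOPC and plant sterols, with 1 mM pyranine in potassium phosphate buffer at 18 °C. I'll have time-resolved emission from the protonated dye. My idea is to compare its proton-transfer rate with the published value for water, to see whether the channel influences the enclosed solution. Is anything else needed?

Yes, you need identically loaded liposomes without aquaporin, and both samples must be cleared of external dye.

In roughly 130–140 nm POPC vesicles with 2 mM pyranine, in succinate and magnesium buffers at 24 °C, the apparent rate is only about half the water value. No protein is required for that drop, and unencapsulated dye disguises it. It isn't established for your lipids, size, loading, salts or temperature, but you should check for it before attributing anything to the channel.

1. Prepare both sets of liposomes from one loading solution.
2. Once reconstitution is finished, desalt each on a Sephadex G-25 NAP-10 column.
3. Acquire decays at 470 nm using 400 nm pulses.
4. Extract an effective rate from the early decay with a fit that includes the instrument response. Seeding it at 5 ns⁻¹ is a sensible first attempt, provided it can move freely.
5. With the same instrument and analysis, measure dilute dye in water and, in a thin cell, lipid-free loading solution at the internal pH. Include a room-temperature water reading, since that is where 9 ns⁻¹ applies.

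Look at that water reading first. If it falls well short of 9 ns⁻¹, repair the response correction or fit. If water, loading solution and liposomes all come out near 9 ns⁻¹, even after a second column, that value is fine for your system. Otherwise, adopt the liposomes' measured rate.

A loading solution that is just as slow offers an explanation needing no membrane. If only the liposomes are slow, encapsulation is implicated, although that doesn't show the dye is bound. Even for POPC, the explanation remains open, and the same controls serve either way.

Report the aquaporin's effect as the difference between your two filtered liposome preparations.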